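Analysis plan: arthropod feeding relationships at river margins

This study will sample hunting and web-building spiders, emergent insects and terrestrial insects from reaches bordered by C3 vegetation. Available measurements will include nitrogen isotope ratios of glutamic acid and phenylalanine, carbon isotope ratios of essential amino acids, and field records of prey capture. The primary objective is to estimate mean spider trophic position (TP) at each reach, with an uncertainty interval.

We will calculate spider TP as 2 + (D − β − 1.89) / 7.64, where D is glutamic acid δ15N minus phenylalanine δ15N. The spider's step is counted separately because its enrichment appears to be near 1.9‰, while earlier transfers contribute about 7.6‰ each. Assuming uniform enrichment would bias all reach means downward by approximately 0.75, however many animals we sampled.

The baseline will be β = 3.4f − 8.4(1 − f), with the algal protein fraction f estimated individually from carbon isotopes. Insect TP will be 1 + (D − β) / 7.64. Prey will not be fixed at TP 2, as that would erase omnivory and microbial steps.

Simulated intervals will incorporate error in f and the measurements, plus standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

Because the spider constant is provisional, especially for web builders, we will check whether each guild lies about one level above its diet-weighted prey. We will also state that predation among spiders is undercounted.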